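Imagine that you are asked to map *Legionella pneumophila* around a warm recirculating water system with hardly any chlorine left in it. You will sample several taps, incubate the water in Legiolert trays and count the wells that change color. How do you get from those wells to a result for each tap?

Before you reach for the conversion table, find out what grew. One tap can keep saturating trays with false positives while its neighbor gives true ones. We know that pattern from only one port on a PVC loop treated with copper and silver, so check whether your system shares it.

Take five to ten positive wells at random from each tray and run *L. pneumophila* qPCR, with a spiked aliquot to catch inhibition. Do this for every tap initially, then for any saturated, surprising or decisive tray. Report concentrations where wells consistently confirm, and turn to plates where they don't.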